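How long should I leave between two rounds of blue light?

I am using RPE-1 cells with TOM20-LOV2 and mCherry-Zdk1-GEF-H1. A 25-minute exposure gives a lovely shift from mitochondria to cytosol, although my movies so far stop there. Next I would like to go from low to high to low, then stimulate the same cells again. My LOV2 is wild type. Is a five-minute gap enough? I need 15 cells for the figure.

Don't count on it. Your second round could start with much of the GEF-H1 still free. Five minutes is ample for LOV2 to switch back, but the cargo must also reach an available binding site. The unmodified anchor you have tends to form aggregates, and recapture can be poor however lovely the release looks.

Extend one of your 25-minute movies by a good half hour without blue light. For each cell, track the bleach-corrected minimum epifluorescence in a patch that avoids the nucleus and crowded mitochondria. Work out (lit − final)/(lit − baseline). If that is about one and the mitochondria are labeled again, keep your construct and read the gap off those traces.

Otherwise, add moxBFP with a coiled-coil linker on each side between TOM20 and LOV2, and use dim light. Save the BFP picture for last, because taking it releases cargo. Even then, expect to lose about half your cells after long exposures, so record at least 30. Compare rounds only in cells that reset, and give the number dropped.

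The evidence is limited to one cell line, and the benefit of the redesign hasn't been quantified, so let your pilot decide.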